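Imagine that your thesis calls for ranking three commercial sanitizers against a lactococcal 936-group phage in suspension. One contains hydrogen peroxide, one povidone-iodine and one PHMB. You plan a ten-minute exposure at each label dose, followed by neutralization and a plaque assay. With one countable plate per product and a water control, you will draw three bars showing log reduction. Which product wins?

Two of those bars are straightforward, since peroxide and povidone-iodine give consistent titers here. With PHMB, expect the titer to jump around as you change the time or dilution. Your choice of plate could decide the winner.

A PHMB sanitizer can gather concentrated phages into clusters that look intact, although that hasn't been shown to cause the jumps. Think what it would mean if ten infectious phages shared one plaque. You would award the product a whole log it never earned.

So begin by adding equal phage doses to neutralized sanitizer and to water. Clearly fewer plaques from the sanitizer means you improve neutralization and start over. Then sample at 2, 10, 20 and 30 minutes, plate successive tenfold dilutions past the first expected blank, and work out a titer from each.

Do they hold together as well as the water control's titers? Then take log₁₀ of control over treated and label your bar as a reduction in plaque-forming units. Do they rebound or conflict? Then leave PHMB out of the ranking, and list its highest well-supported titer at ten minutes or later as minimum survival.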